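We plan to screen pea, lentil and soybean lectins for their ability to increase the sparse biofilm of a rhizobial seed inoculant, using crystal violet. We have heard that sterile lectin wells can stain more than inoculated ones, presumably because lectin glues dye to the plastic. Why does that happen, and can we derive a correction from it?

Write a culture's absorbance as C = F + B, where F is dye in biofilm and B is background. A sterile well reads S. Subtraction gives C − S = F + (B − S), which equals F only if S = B.

Since F cannot be negative, B cannot exceed C. Thus, whenever S clearly exceeds C, S cannot equal B. This happens with PLL lectins and Photorhabdus laumondii TT01, and your rhizobium needs its own check.

Protein-assisted binding to plastic is a reasonable guess at the cause, but medium alone might also leave plastic more stainable than a culture does. Neither idea supplies a value for B, so neither yields a correction.

Between lectin and buffer cultures, ΔC = ΔF + ΔB. This measures changed staining, and equals changed biofilm only insofar as their backgrounds match.

For each lectin, therefore, run cultures and sterile medium with protein or buffer, at least in triplicate on one plate. Where a sterile group outstains its culture, report it separately and shortlist lectins by their unsubtracted increase over buffer cultures.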